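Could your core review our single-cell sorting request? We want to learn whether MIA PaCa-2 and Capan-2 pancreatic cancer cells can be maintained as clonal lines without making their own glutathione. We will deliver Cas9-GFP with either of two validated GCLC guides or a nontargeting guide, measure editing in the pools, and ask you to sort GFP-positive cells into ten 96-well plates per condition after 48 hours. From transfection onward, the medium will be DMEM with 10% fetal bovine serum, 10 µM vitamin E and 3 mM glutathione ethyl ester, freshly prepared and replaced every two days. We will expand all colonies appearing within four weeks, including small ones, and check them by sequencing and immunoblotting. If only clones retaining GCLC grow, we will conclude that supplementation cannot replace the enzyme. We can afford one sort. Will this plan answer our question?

A sequence-confirmed, protein-negative clone that keeps growing would answer the question directly. The difficulty lies in interpreting the absence of such clones. Failed editing is an unlikely explanation, given two validated guides and measurements in the pools. Expanding small colonies reduces the bias against slow growers, and the nontargeting plates will reveal whether either line simply clones poorly. Supplementation begins at transfection, so there is no unprotected interval.

However, no control shows that the supplement actually supports a cell unable to make glutathione under these conditions. Nontargeting cells make their own, and can grow whether the ester works or not. The ester must enter cells and be converted to glutathione, while in warm medium it can hydrolyze and oxidize between feeds. Fresh preparation helps, but does not establish adequate delivery over two days. Vitamin E limits lipid peroxidation without replacing the other functions of glutathione.

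Isolation makes that gap more serious. A lone cell has no neighbors to help remove peroxide or condition the medium, and thiol oxidation in medium can itself generate peroxide. A regimen adequate for a dense culture could therefore fail at one cell per well. Knockouts would die as their remaining enzyme and glutathione ran down, while cells retaining GCLC would form colonies. The plates would look just as they would if the enzyme were irreplaceable, even though a different dose or feeding schedule might have worked. Additional plates would only repeat the ambiguity.

The regimen may well be adequate, but that is unknown, and it can be tested without a sorter. The core should hold the booking until both parental lines have been plated at limiting dilution with buthionine sulfoximine, at a dose confirmed to deplete glutathione and prevent colony growth, with and without the supplements. Chemical inhibition imperfectly mimics a knockout, but rescued colonies would justify spending the sort on that regimen. Even then, recovering only GCLC-retaining clones should be reported as failure to obtain knockouts under these conditions, leaving open whether supplementation can replace the enzyme.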